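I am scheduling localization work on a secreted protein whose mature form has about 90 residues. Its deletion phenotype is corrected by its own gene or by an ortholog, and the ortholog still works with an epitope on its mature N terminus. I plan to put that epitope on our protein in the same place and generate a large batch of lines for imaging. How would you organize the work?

Allow for the new fusion having no activity at all. Interchangeable orthologs need not tolerate the same tag, and a disabled protein can still reach its usual compartment.

Start with a few lines each of your design, a smaller epitope and a different position. Quantify rescue against wild-type, deletion and untagged-complement controls, and expand only what works. Maintain the tagged ortholog throughout, so you can image it as a declared stand-in if the others fail. Whichever you image, verify its location by fractionating and immunoblotting the untagged native protein, with compartment and lysis controls.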